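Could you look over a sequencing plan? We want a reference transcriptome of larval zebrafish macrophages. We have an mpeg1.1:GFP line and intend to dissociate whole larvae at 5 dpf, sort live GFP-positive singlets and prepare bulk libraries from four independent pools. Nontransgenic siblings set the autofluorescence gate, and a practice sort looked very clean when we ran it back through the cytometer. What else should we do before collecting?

You need evidence of cell identity that is independent of GFP. Even at 5 dpf, your gate admits metaphocytes, dendritic-like cells, NK-like cells and neutrophils. They transcribe mpeg1.1 themselves, so they pass both the autofluorescence gate and your purity check.

A library measures (1 − f)M + fC, where M and C are expression in macrophages and contaminants, and f is the contaminants' share of RNA. If f were 0.1, a gene fiftyfold higher in contaminants would read about sixfold too high.

1. Cross in a second macrophage reporter, such as red mfap4, and ideally a neutrophil reporter in a third color. Avoid irg1/acod1, an activation marker that can miss about half of responding macrophages.
2. Digest on ice in cold trypsin. Keep 1 µM actinomycin D in the digest and washes to limit transcription caused by handling.
3. Prepare nontransgenic, single-color and fluorescence-minus-one controls.
4. Gate live, non-autofluorescent singlets, reject labeled neutrophils and collect double-positive cells.
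5. This remedy is reasoned but needs validation, so compare double-positive, GFP-only and total GFP cells by qPCR. Test for metaphocytes (cldnh, epcam, prox1a), dendritic-like cells (flt3, spock3, hepacam2), NK-like cells (eomesa, gata3), neutrophils (mpx, lyz) and an unidentified population (rbp4, sparc, col1a2). These markers should fall in double-positives. Watch the dendritic-like set closely, since related myeloid cells may share the second reporter.
6. Count remaining contaminants by single-cell sequencing or in situ hybridization, look for lost macrophage subsets among GFP-only cells, and then fix the gates for all pools.
7. Recheck the markers in the finished libraries. Several from one population rising together suggest contamination.

If no second reporter validates, sequence single cells and sum macrophage counts per pool, or call your reference a profile of mpeg1.1-positive cells.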